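What if your zero isn't zero? Cell biologists measure pulling forces with fluorescent sensors, using a version missing one attachment as the slack reference. For reasons still uncertain, that version can report more apparent pull than the working sensor does.

Materials testers can be caught out too. Left wet for hours, uncoated steel can greatly cut the virus recovered from it, so an antiviral coating gets little credit by comparison. In each field, the yardstick already contains something resembling the effect.

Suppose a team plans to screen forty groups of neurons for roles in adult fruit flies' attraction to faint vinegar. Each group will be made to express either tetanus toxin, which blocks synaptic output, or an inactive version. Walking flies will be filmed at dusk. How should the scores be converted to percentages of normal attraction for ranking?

Dividing by each inactive-toxin score would trust those flies as others trust the slack sensor or bare steel. Wherever they are impaired, the denominator shrinks, and the silenced flies look closer to normal than they are. Important neurons could slip down the list.

In larvae, inactive toxin can weaken attraction, leaving it between non-expressing and silenced levels. The cause is unproven, and for these adults it remains a suspicion. The team should test matched flies expressing neither toxin in every session and use their mean as 100 per cent. It should plot both toxin groups on that scale, treating inactive scores as possible underestimates of normal, and credit silencing only with the gap between the two.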